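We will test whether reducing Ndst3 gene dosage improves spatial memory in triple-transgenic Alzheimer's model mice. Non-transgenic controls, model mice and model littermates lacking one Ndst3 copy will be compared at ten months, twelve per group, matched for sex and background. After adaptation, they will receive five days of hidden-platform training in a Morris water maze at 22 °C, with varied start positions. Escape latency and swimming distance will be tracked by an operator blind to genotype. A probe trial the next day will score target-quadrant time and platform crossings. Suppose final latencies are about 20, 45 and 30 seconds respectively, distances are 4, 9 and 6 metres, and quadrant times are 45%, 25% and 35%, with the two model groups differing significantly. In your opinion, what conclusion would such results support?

These results would support the conclusion that losing one Ndst3 copy partially improves spatial learning and memory in ten-month-old triple-transgenic mice. The heterozygotes recover about 60% of the deficit in latency and distance and half of the deficit in quadrant time, while remaining numerically short of the controls.

A shorter latency could simply mean faster swimming, but the figures rule that out as the explanation. Four metres in 20 seconds, nine in 45 and six in 30 all give 0.2 metres per second. The groups swim at the same average speed, and the heterozygotes arrive sooner because they take shorter routes.

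The probe trial supports the same reading. With the platform removed, model mice spend 25% of their time in the target quadrant, which is chance, whereas heterozygotes spend 35% and controls 45%. That preference depends little on speed and indicates that the location was retained a day after training. Varied start positions prevent success through a fixed sequence of turns, while littermate comparison, matching and blinded tracking make it reasonable to attribute the difference to genotype.

The experiment does not identify the mechanism, so any claim about amyloid or tau would need measurements of its own. As a behavioural finding, it is a coherent partial rescue, with training and probe measures agreeing in both direction and approximate size.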